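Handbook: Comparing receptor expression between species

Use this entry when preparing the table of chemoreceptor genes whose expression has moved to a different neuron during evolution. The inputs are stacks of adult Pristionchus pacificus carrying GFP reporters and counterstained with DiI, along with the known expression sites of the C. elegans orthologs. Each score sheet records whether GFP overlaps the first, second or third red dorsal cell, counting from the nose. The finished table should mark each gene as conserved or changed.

1. Locate ADL by its axon, which skips the amphid commissure and forks after entering the nerve ring laterally. This identifies it independently of staining order.
2. Count forward from it, scoring third as ADL, second as ASK and first as putative ADF, which has two cilia on a swollen base. ADF fills here while ASI stays dark.
3. Compare genes by these provisional names. The lookalike *C. elegans* row is ASK, ADL, ASI, so matching by position would make conserved expression appear changed and could hide real changes.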